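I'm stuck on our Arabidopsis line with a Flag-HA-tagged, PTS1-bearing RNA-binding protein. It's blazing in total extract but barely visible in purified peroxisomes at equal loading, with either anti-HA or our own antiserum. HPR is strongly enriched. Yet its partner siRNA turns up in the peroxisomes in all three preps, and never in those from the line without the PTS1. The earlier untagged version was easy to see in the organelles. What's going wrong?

Probably nothing that stops you using the line. An HA-tagged protein can deliver RNA efficiently yet barely show in peroxisomes, because its level there depends on survival and retention as well as import. The tag may promote degradation or export, though the mechanism is uncertain. Strong HPR argues against a bad prep, and your antiserum makes simple loss of the tag unlikely.

Judge import by the PTS1-dependent siRNA, checking that both lines have it in total extract and give comparable HPR recovery. That won't tell you what fraction of the protein gets in. Blot separately for the fusion and HPR, use a loading series to find how much more peroxisomal protein the fusion needs, and report both amounts.

If you need more protein inside, check the construct sequence. The PTS1 must be at the very C terminus, and acidic neighbours such as Flag weaken it. If the tag adjoins the signal, move it to the N terminus, or add a spacer with the last ten or so residues of an efficiently imported protein. Keeping the untagged version's exact C terminus is safest.

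High expression could also saturate import or cause aggregation, in which case a weaker line should partition better. For degradation during isolation, look for smaller bands with the antiserum, and try a faster prep with fresh protease inhibitors, boiling an aliquot immediately.

To separate these, fractionate tagged and untagged lines side by side and blot total, supernatant, crude pellet and peroxisomes with the antiserum and anti-HPR. Broken peroxisomes release plenty of protein, so judge everything relative to HPR. Excess full-length protein in the supernatant fits poor import or export, and similar total expression in both lines would implicate the tag over saturation. Protein that stays in the pellet after Triton suggests aggregation, while signal fading during purification suggests degradation or leakage.

To confirm that the faint band is really inside, treat fresh peroxisomes with proteinase K with and without Triton, and do the equivalent with RNase for the siRNA, including protease to strip off bound protein. If the siRNA is protected until you add detergent, keep the line, however weak the band. For a clear blot, use the untagged line and your antiserum, or try a single HA tag.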